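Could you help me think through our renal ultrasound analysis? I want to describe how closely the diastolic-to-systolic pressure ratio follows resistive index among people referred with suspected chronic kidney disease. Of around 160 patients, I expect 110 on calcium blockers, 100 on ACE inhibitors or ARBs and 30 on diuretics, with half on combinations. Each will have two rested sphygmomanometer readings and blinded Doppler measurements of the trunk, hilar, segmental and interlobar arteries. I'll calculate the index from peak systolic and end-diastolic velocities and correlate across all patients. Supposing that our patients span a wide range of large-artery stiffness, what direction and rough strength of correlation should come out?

Let's write the two quantities side by side. Resistive index is one minus end-diastolic velocity over peak systolic velocity. The pressure ratio is diastolic over systolic pressure, which is one minus pulse pressure over systolic pressure. The kidney is a low-resistance bed whose flow waveform largely follows the pressure driving it. As arteries stiffen, pulse pressure widens, the pressure ratio falls and the index rises. Our wide range of stiffness gives that relationship room to show.

Could the drugs create or hide it? They alter both pressure and renal vascular tone, but much of their effect on pulsatility moves patients along the same relationship. Their direct renal effects probably shift the index by a few hundredths, against a rough spread of 0.55 to 0.85 across patients. To erase the trend, those shifts would need to be much larger and systematically opposed to it. We are also describing a treated referral population, so medication is part of what we want to represent.

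We do lose some precision because brachial cuff pressure imperfectly reflects renal artery pressure, while kidney damage and vascular compliance vary between people. That should add scatter without reversing the slope.

We should expect a moderate negative correlation, roughly r = −0.4 to −0.7, with about −0.55 as a working guess, or around 30% shared variance. With 160 patients, the 95% interval would be roughly 0.1 either side. The direction should hold at all four arterial levels, and correlating across all patients, separately for each level, suits our descriptive aim.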